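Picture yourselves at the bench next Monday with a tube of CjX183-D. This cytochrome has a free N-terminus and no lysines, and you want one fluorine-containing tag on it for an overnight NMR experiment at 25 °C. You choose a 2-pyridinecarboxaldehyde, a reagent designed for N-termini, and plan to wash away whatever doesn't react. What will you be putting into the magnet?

Expect a mixture. These reagents leave around a quarter to two-thirds of CjX183-D doubly tagged after dialysis, although dialysis strips the extras from RNase A and myoglobin. Where the second tag sits remains unresolved.

So count your tags. Dialyze a sample for 24 hours at 4 °C and take an intact mass spectrum. Because tags can also detach, take another after dialysis overnight at your NMR temperature. If doubles survive the cold step or singles run short, switch reagent and repeat. Start with an oxazoline or 2-ethynylbenzaldehyde, each of which tags this cytochrome just once.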